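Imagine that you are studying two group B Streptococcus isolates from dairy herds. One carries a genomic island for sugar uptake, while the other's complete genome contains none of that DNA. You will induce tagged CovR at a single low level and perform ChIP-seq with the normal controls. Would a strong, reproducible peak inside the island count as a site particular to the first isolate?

It would, and I want you to see why. Had both isolates carried the island, a blank track might have concealed real binding. We would then want two inducer doses, protein and phosphorylation measurements, and a look at each site's enrichment. Different labs get different answers about phosphorylation, so we would test our own pair.

But here the genomes settle it. However much CovR you make, it cannot occupy DNA that the cell lacks. So run your one dose, show the alignment beside the peak, and call the site specific.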